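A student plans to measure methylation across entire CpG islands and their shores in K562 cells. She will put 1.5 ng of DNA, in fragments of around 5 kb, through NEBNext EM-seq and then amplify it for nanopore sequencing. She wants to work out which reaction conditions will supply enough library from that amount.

The telling detail is the pairing of 5 kb fragments with just 1.5 ng. Her entire library must descend from a limited stock of long strands, each of which has to be melted for deamination and remain whole for PCR.

Both heat and formamide promote melting, so one can partly replace the other. The conventional balance, 20% formamide at 85 °C, makes a library, but shifting to about 67% at 80 °C makes more. Reduced heat damage and improved strand separation are both possible reasons, neither yet demonstrated.

Now work backward from deamination. APOBEC functions with 13.4 µL of formamide in a 100 µL reaction, so that amount needs no removal. For it to constitute 67% of the denaturation mixture, the total must be 13.4/0.67 = 20 µL. The DNA can therefore occupy 6.6 µL.

She should elute her oxidized, bead-cleaned DNA in 6.6 µL, add 13.4 µL of formamide, hold it at 80 °C for 10 minutes, chill it instantly, and add the APOBEC reagents straight in to reach 100 µL.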